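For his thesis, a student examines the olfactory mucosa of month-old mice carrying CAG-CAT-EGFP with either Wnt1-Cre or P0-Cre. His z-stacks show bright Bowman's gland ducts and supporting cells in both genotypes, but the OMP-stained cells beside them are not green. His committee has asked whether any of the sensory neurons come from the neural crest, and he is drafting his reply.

**1. What would a quick "no" get wrong?**

It equates darkness with different ancestry. This reporter can skip neurons with both drivers, although P0-Cre with ROSA26-lacZ labels a subset.

**2. Which experiment comes next?**

He should repeat both crosses using ROSA26-lacZ and immunostain both reporters. Other laboratories' findings conflict, so his own comparison matters.

**3. When is a negative believable?**

The reporter must demonstrably recombine with Cre acting when his drivers do. Once activated by germline Cre, it must also mark virtually every OMP-positive neuron at one month.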